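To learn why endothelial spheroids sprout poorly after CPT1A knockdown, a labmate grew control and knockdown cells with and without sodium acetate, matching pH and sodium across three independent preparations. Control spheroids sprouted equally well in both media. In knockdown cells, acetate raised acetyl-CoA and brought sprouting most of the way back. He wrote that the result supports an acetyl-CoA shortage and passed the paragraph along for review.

A supplement can be expected to restore a phenotype only to about the level it permits by itself. That matters in airway cultures, where 5 mM acetate or citrate can block differentiation and mask a rescue despite supplying acetyl-CoA. Responses differ across labs and cell types, so always look at the supplemented controls.

His sprouted normally, so nothing was masked. He should calculate recovery as usual, dividing acetate's gain in knockdown spheroids by the gap between unsupplemented control and knockdown spheroids. His interpretation is sound, and the paragraph can go forward.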